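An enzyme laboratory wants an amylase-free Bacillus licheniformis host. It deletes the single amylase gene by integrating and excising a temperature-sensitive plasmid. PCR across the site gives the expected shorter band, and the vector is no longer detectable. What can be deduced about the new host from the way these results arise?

A PCR product reflects only what lies between its primers. A true knockout and a deletion clone carrying the gene elsewhere therefore give identical flanking bands, and both can lack vector. Such copies can arise during pMAD deletion in Bacillus subtilis, although the evidence is sparse and does not establish this for B. licheniformis.

To distinguish them, place both primers inside the deleted sequence, avoiding regions shared with paralogs. Accept a blank only if the parent amplifies, water does not, and the candidate DNA amplifies an unrelated locus. Restreak and retest positives, discarding persistent ones.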